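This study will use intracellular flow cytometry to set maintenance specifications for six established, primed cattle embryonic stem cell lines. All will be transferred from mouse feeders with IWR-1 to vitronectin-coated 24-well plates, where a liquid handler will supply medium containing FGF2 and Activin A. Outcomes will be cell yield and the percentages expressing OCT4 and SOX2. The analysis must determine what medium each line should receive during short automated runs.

Dependence on IWR-1 will be estimated separately for each line, because results are inconsistent between laboratories. Carrying over the feeder specification could overstate what is needed, as such cells can maintain growth and both markers in the new system for four to five passages without the compound.

Lines will first adapt on vitronectin to N2B27 containing low-fatty-acid BSA (1%), FGF2 (20 ng/mL), Activin A (20 ng/mL) and IWR-1 (2.5 µM). Wells will then enter a five-passage factorial design, with IWR-1 retained or withdrawn and CHIR99021 (3 µM) added or omitted. Three independent runs will use common gating rules.

The primary contrast will be withdrawn minus retained, without CHIR99021, for yield and each marker. In the secondary contrast, under CHIR99021, we expect marker loss only after withdrawal. This will verify WNT responsiveness and inhibitor activity wherever the primary contrast shows no difference.

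Any line with a reduction in a primary outcome will stay on IWR-1. Lines that match within preset margins will be approved for up to five passages without it.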